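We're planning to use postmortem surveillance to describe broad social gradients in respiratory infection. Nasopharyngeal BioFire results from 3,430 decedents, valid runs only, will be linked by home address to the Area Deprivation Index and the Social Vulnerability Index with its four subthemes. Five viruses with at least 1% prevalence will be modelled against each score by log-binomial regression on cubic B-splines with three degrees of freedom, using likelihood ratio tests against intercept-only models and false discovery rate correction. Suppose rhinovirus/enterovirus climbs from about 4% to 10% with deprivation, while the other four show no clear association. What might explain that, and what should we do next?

The natural reading is that rhinovirus/enterovirus is more common among decedents from deprived neighbourhoods. Crowding, more contact with children, or a younger mix of decedents could each produce that pattern.

Could splines with three degrees of freedom have smoothed away something important, particularly for the other four viruses? That would require a narrow spike or repeated reversals along the score. These curves can already follow a rise, plateau or U shape, and even a sharp threshold would appear as a gradient. That is ample for broad social patterns. A virus at 1% prevalence supplies only about 34 positives, so extra flexibility would mostly fit noise and cost power.

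The gradient therefore stands as a description, and I would keep the splines. Plot the curves with confidence bands, report the roughly 2.5-fold rise, and describe the other viruses as showing no clear association, since small counts can leave modest gradients undetected. Then explore the explanation by comparing subthemes and adding age and date of death to the model.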